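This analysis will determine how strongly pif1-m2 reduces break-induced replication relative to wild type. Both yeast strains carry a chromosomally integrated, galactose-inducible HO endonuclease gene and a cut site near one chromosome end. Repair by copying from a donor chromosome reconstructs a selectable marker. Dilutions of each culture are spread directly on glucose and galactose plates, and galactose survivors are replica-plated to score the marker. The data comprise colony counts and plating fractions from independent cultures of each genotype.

We will use the standard normalization to viable cells on glucose. Denominators need special care in pif1-m2 when competence is measured with a circular vector carrying a telomere seed, because that plasmid can fail to yield transformants. Here the break is induced in a resident chromosome and no DNA is transformed. The denominator therefore does not depend on establishing any plasmid, and no transformation control is required.

For each culture, the analysis will proceed in three steps.

1. We will divide the glucose count by the fraction of the culture plated to estimate total viable cells.
2. We will divide the number of marker-positive galactose colonies by its own fraction plated to estimate total cells that completed repair.
3. We will divide the second estimate by the first to obtain the frequency of break-induced replication.

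We will show individual frequencies for at least three independent cultures per genotype, with their mean and spread. The effect of pif1-m2 will be reported as the mutant mean divided by the wild-type mean, with a confidence interval.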